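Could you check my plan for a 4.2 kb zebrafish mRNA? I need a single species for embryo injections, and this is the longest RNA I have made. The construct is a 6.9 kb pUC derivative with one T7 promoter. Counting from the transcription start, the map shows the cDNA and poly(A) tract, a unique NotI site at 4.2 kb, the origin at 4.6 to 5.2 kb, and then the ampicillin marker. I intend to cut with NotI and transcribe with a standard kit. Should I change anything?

Your plan is sound, so go ahead with the NotI template.

Long T7 transcripts need redesigning when they run far enough into the vector to cross a pUC-type origin. That region can stop roughly half of the polymerases even though the map shows no terminator. Your template ends at 4.2 kb and the origin begins at 4.6 kb, so the polymerase runs off before it could get there. The origin remains on the linear DNA, upstream of the promoter, where it has no effect on your transcript. You need neither a spacer nor a new vector.

1. Digest to completion and compare an aliquot with uncut plasmid on a gel, because surviving circles can produce overlong RNA.
2. Clean up the DNA and run a small transcription with your usual capping procedure.
3. Treat with DNase and run the RNA on a denaturing agarose gel beside an RNA ladder.
4. If you see one sharp band near 4.2 kb, scale up, purify and quantify as usual.

The pilot is a routine check for degradation or stops within the cDNA itself.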